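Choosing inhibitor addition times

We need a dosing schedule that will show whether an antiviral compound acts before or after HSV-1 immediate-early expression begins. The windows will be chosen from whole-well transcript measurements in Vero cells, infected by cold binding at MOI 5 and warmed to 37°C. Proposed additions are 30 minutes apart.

Those additions are closer together than the cells' onset times are spread, so each would hit mixed stages. Even simultaneous nuclear entry leaves most of that spread.

1. Repeat the baseline, taking cold-bound cells straight to 39°C and holding them there, because this tightens onset most.
2. Use MOI 20, since dose improves timing even after nearly everything is infected.
3. Set windows from the new curve, and dose under identical conditions with heated mocks.
4. Confirm tighter onset for a native gene, because the evidence is largely reporter-based.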